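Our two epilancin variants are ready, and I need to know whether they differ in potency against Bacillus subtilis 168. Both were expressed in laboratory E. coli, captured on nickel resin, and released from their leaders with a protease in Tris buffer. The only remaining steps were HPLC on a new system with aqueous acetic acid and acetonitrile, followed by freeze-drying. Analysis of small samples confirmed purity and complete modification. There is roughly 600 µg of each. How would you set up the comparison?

Most people would make stocks in water and compare twofold dilutions on the same plate, and here that is the right choice.

It becomes unreliable when epilancins have been cleaved from synthesis resin or purified using trifluoroacetic acid. Retained trifluoroacetate can then mask potency and imitate a structural difference, so such samples are first freeze-dried three or more times from 2 mM HCl. Yours were released enzymatically and eluted with acetic acid. They have no trifluoroacetate to displace, and you can proceed as follows.

1. Reconstitute both variants in sterile water, using tubes that bind little protein.
2. Quantify them by the same method, preferably amino acid analysis. Weighing such small amounts is imprecise, and an error in either stock carries straight into the comparison.
3. Bring each to 40 µM in one batch of Mueller-Hinton broth. Serially halve the concentration across twelve wells, keeping 100 µL in each. Give each variant duplicate rows on a shared plate.
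4. Add 100 µL of B. subtilis at 10⁶ CFU/mL, using one suspension for both variants. The highest peptide concentration is now 20 µM.
5. Fill spare wells with untreated cells and with broth alone. Accept the plate only if the former grow and the latter stay clear.
6. After 18 hours at 37 °C, record the lowest concentration that prevents visible growth in each row. Look for surface films as well as cloudiness. If every well grows, record the MIC as above 20 µM.
7. Run the whole comparison on three separate days, starting from fresh colonies.
8. Present each variant's MICs together with the ratio between the variants for each day.

An isolated gap of one dilution is within the assay's noise. A gap of two or more dilutions that recurs across days is good reason to conclude that the variants differ in potency against this strain.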